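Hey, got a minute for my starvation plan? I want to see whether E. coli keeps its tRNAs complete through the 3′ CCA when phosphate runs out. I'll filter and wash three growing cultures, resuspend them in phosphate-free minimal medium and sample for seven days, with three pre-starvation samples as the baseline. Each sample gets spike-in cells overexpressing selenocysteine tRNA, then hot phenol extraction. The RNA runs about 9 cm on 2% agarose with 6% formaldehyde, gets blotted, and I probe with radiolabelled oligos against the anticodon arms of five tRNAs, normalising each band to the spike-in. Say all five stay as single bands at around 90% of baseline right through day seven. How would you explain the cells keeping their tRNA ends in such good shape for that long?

Before I reach for a mechanism, I want to know what a damaged tRNA would look like on this blot. A typical tRNA is about 76 nucleotides long. Losing CCA removes three, about 4% of its length, and losing just the terminal A removes barely 1%. If I allow roughly 3 to 4 cm of migration per tenfold change in length, those losses move the band by about 0.6 and 0.2 mm. A small RNA band on 2% agarose is probably several millimetres wide after blotting. Trimmed and complete molecules would therefore run together, and an anticodon-arm probe would bind both equally well. Even complete loss of CCA could give one band at 90% of baseline.

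Could larger fragments hide there too? I'm less worried about that. Halves would shift by something like a centimetre, and cleavage in the anticodon loop would usually destroy the probe's binding site. Extensive cleavage should show up as lost signal or a lower band. The spike-in corrects for recovery, but tells me nothing about the ends.

Would the cells necessarily keep those ends? CCA-adding enzyme can repair exonuclease trimming, and ribosome breakdown could supply nucleotides, so preservation is plausible. But repair consumes CTP and ATP, which may become scarce without phosphate, and seven days leaves ample time for even slow trimming to accumulate. This blot can't tell me which process wins.

So I wouldn't explain well-kept ends yet, because the result shows only that the bodies of these five tRNAs persist at roughly full size. I would deacylate the RNA and run it on a long 10 to 12% urea polyacrylamide gel with single-nucleotide resolution, beside baseline RNA and standards lacking A or CCA, then use the same probes. A CCA-specific ligation assay would also work. Only if the ends prove intact would I invoke repair or protection by aminoacylation.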